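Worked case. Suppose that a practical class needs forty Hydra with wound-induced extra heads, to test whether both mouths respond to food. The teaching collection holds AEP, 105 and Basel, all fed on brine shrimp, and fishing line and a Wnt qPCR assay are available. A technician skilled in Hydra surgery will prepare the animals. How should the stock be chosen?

Clumsy surgery would be a concern with students, but an experienced hand is operating.

What matters is the temptation to select material by a preliminary test. A candidate can meet an easy requirement and fail the demanding one that follows. A computer model of urea can give acceptable crystal dimensions at rest, yet collapse when simulated at room temperature, probably because its charges are too strong.

Wnt qPCR is the easy test here. All three strains pass, yet transversely impaled AEP makes no ectopic heads, and would leave the class without second mouths.

Choose Basel, or otherwise 105. Remove head and foot, and impale the mid-column for 12 hours. If threading lengthwise instead, remove the oral half afterwards, since its regeneration suppresses aboral heads. Score a pilot at four days, and size the class batch from the yield of complete heads, as some animals make only tentacles.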